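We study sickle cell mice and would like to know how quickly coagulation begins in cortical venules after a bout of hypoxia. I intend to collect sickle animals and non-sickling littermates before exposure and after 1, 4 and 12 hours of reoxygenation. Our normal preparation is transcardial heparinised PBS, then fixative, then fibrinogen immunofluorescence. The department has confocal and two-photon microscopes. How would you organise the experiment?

Make live imaging your measure of onset, and give no heparin beforehand. Newly formed coagula can drift, stick briefly and dissolve. Your preparation retains what is firmly anchored, so early sections could look clean while clotting is under way, and flushed littermates would give no warning.

Inject 100 µL of green fluorescent fibrinogen at 1.5 mg/mL intravenously, both 48 and 24 hours before imaging. For plasma contrast, use 4 mL/kg of 2% Evans blue intraperitoneally. Thin the skull gradually, irrigating to keep it cool. In both genotypes, acquire two-photon stacks at four to six locations and film for 15–45 minutes.

Aggregates will look bright against dim flowing fibrinogen. Keep separate tallies per mouse for travelling coagula, fixed occlusions and dark vessels without flow. Include your baseline, since sickle mice may already have some clotting. If the 1-hour counts are raised, look sooner.

Afterwards, run your normal histology on those brains. The support for washout is limited and comes from another disease, so this pairing checks whether your sections miss a stage. Give separate times for first coagula and flush-resistant deposits, restricting the live result to superficial cortex.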